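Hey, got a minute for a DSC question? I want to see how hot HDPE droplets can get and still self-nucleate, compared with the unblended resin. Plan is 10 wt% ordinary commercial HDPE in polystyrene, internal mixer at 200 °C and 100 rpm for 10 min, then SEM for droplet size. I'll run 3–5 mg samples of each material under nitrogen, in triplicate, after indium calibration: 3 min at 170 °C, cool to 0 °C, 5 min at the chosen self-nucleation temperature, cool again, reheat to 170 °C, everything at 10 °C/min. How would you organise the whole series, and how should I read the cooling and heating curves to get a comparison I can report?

I'd first ask whether 170 °C erases the droplets' history, since interfaces might preserve memory. It is roughly 25–30 °C above polyethylene's equilibrium melting point, so it probably does; matching cooling curves after 170 and 190 °C would confirm that. Small droplets may also crystallise in several peaks, some near polystyrene's glass transition around 100 °C. That step is usually distinguishable, but I'd track every exotherm, because droplets lacking impurities can reveal nuclei that bulk resin masks.

I'd give the neat resin the same mixing history, then step the self-nucleation temperature (Ts) down from 165 to 120 °C, using 5 °C steps initially and 1 °C or finer near changes and below 135 °C. I'd reset at 170 °C each cycle and repeat the reference last to check for coalescence or degradation.

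Unchanged cooling and melting curves mean Domain I. Higher crystallisation temperatures, or area moving into a hotter exotherm, without annealing mean Domain II. An extra high-temperature melting peak marks Domain III, often with immediate crystallisation on cooling. I'd plot peak temperatures and area fractions against Ts, normalise enthalpies to HDPE mass, and report both boundaries alongside droplet size. Your comparison is the highest Ts giving a change beyond repeat scatter, also expressed relative to each material's melting endpoint.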